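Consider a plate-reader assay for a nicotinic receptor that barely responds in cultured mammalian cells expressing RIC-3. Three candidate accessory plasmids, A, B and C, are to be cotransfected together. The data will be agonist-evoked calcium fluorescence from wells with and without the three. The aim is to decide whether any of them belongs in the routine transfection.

Fluorescence rises when working surface receptors open and calcium enters, so each well reports the combined outcome of its whole transfection. Let R(S) be the response with helper set S added to receptor and RIC-3, and R(0) the response with none.

1. The proposed experiment measures R(ABC) − R(0).
2. Whether A helps as a single addition depends on R(A) − R(0).
3. Rejecting A because the first difference is zero assumes R(ABC) ≥ R(A), meaning that further helpers never lower the response.
4. That assumption fails in Xenopus oocytes, where NRA-2 weakly rescues Brugia malayi ACR-16 but pools containing it give less current or none. Whether it fails in your cultured cells has to be measured.
5. Singles cannot predict the pool either, since certain receptors require several helpers together.

It follows that you need R(0), R(A), R(B), R(C) and R(ABC). Measure them in one cell batch on one day, beside a related receptor known to respond, and confirm the best in another batch. Provided something exceeds baseline, keep the pool only if R(ABC) ≥ max[R(A), R(B), R(C)]. Otherwise, use the best single plasmid.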